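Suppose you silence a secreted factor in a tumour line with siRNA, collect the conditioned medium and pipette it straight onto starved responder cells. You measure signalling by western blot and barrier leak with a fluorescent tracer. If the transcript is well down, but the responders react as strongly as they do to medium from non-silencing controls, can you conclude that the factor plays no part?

Not yet. Full-strength medium may hide a good knockdown, possibly because the remaining factor still saturates the response or other secreted factors cover for it.

1. Collect medium from matched numbers of producer cells, and confirm depletion by ELISA for several independent siRNAs.
2. **Compare control and knockdown media side by side, both undiluted and identically diluted, starting at 1:20.** Include a serum-free baseline and report both strengths. This is the step that matters most. A 1:20 dilution works for IL-8 from U87 glioblastoma cells acting on brain endothelium. The need for dilution is not established elsewhere, but the wells are cheap, so include them.
3. If the media differ at neither strength, first try adjusting the dilution until the control response is partial. If there is still no gap, test the factor with a neutralising antibody.
4. If they differ only after dilution, work at that dilution and add recombinant factor back to its level in diluted control medium. If the response returns to the control level, conclude that the factor contributes at that dose.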